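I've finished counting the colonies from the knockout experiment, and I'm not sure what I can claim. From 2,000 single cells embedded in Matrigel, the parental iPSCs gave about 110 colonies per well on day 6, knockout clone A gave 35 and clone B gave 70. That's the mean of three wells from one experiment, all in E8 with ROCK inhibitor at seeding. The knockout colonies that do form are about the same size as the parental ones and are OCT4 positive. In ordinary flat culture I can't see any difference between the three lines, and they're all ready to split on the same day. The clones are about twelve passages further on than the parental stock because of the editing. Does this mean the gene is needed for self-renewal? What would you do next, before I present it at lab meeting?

No, not yet. The knockouts keep pace in flat culture and make OCT4-positive colonies of normal size, which argues against a general requirement for self-renewal. What you have is lower colony-forming efficiency in one experiment: 5.5% for the parental line, against 1.75% and 3.5%. If it's real, it looks more like a problem surviving dissociation or getting established in the gel.

My first suspicion would be clonal or seeding variation. The clones differ from each other twofold, your three wells are technical replicates, and a parental pool twelve passages younger isn't a matched control. Counting errors, leftover doublets or different confluence at harvest could each produce a gap this large.

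I'd repeat it on three separate days, with matched confluence, strained suspensions, viable counts and blinded scoring. Include two or three unedited clones from the same editing round if you have them. Otherwise, use the parental line for now and derive some subclones. Image just after embedding to count the cells actually seeded, then follow the same fields at 24 and 48 hours. Early loss suggests a survival defect, whereas living cells that never divide suggest arrest. Also plate the same suspensions at clonal density on coated plastic, since routine splitting can hide poor single-cell survival. A deficit in both formats points to general cloning ability, while one confined to gel points to something specific to 3D growth.

E8 has no albumin, and ROCK inhibitor alone can leave sparse single cells dying in Matrigel, so your assay may partly measure tolerance of that stress. In the repeats, also seed each line with 1% (w/v) serum albumin plus 10 µM Y-27632, or 10% CloneR in place of both, for the first 24 hours. Albumin doesn't help in every lab, so check whether your parental count rises. If the knockouts catch up under better conditions, that favours a survival difference.

Meanwhile, confirm that both clones lack the protein, as residual function could explain clone B. Check all the lines for common culture-acquired changes, especially 20q11.21 gain, which improves single-cell survival. If the difference holds, rescue by re-expression is the strongest test, with acute knockdown in the parental line as a good alternative. Replating the colonies over two or three rounds would then address self-renewal directly.

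You needn't wait to present it. Show the individual wells without a p-value and say, "Both knockout clones formed fewer colonies in a first experiment, and I'm testing whether that reflects the gene or clonal variation."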